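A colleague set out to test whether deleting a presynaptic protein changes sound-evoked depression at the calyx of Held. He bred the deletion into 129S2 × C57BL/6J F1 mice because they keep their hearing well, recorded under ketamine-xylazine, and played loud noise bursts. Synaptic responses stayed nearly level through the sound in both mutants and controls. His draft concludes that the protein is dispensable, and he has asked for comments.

Your controls barely depress, so a mutant that depresses less would go unnoticed. These hybrids fire spontaneously about twice as fast as C57BL/6J mice, which probably depresses their synapses before the noise begins. Repeat the experiment in pure C57BL/6J littermates aged 30–60 days, after checking their hearing. Record each cell's spontaneous rate and compare genotypes separately below and above 20 Hz. The quiet cells matter most, and quiet controls should lose roughly 40% of their strength. Evidence for the strain difference is limited, so confirm that drop in your first animals.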